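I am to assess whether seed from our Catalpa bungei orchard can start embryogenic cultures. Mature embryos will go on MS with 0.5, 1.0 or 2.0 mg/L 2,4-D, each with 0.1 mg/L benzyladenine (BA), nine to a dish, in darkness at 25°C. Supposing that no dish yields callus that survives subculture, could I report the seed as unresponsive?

My three treatments are really one customary recipe at three strengths. Whatever they have in common goes untested. A recipe that serves many species can still fail in a particular one, and when it does, all its variants may fail together, looking like independent evidence against the material.

Here every dish has the same auxin and the same scant cytokinin. On just these media, mature C. bungei embryos give brown callus that dies on transfer. Nobody knows whether the auxin, the shortage of cytokinin or both are responsible. I would therefore expect this result from perfectly usable seed, and my report could get a good orchard written off.

A fair test needs cytokinin to dominate. I'll use MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), and score colours separately at 20 days. A little over half the explants should give green callus, though that expectation rests on one genotype. I must keep the green, compact pieces, because embryogenic tissue comes from them later. They go into the light on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Those that turn yellow-green return to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and only then will I judge the seed.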